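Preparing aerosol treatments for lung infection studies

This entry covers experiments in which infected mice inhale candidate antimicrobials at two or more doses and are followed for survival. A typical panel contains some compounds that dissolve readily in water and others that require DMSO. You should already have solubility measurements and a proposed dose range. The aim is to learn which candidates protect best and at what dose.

1. Keep every water-soluble compound in sterile water at all doses. This matters most. Putting the whole panel in 10% DMSO does not cancel the solvent, because its effect may depend on dose. Soluble silver compounds can apparently lose most or all of their high-dose benefit, so that more drug gives less protection.

2. Dissolve the remaining compounds in DMSO and dilute with water. Use the lowest common percentage that keeps their highest doses dissolved, to minimize exposure.

3. Assign a concurrent infected sham to each vehicle, since the solvent may itself alter infection. Add about 1 mM phosphate buffer if a drug-free vehicle needs ions to nebulize.

4. Add bridging arms that receive soluble compounds in the DMSO vehicle, ideally every such compound at low and high doses. Shams contain no drug and cannot show an interaction. When animals are scarce, keep the high dose, where a loss is more likely to show.

5. Calculate benefit as treated survival minus matching sham survival. For each dose, report the interaction, which is benefit in DMSO minus benefit in water, with its confidence interval.

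6. Compare the shams, then test a dose-by-vehicle term in a survival model. Neither similar shams nor a nonsignificant result in small groups rules out an interaction.

7. If the bridges differ by vehicle, rank only within vehicles, because other comparisons reflect whole formulations. If survival drops as dose rises in DMSO, check airway cell cytotoxicity and consider a DMSO-free preparation, such as nanoparticles, before discarding the candidate.

The evidence behind this precaution is narrow, and the mechanism is unproven. Apply no fixed correction, and bridge afresh for other drug classes, routes or DMSO concentrations. A single vehicle is acceptable once a meaningful interaction has been excluded.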